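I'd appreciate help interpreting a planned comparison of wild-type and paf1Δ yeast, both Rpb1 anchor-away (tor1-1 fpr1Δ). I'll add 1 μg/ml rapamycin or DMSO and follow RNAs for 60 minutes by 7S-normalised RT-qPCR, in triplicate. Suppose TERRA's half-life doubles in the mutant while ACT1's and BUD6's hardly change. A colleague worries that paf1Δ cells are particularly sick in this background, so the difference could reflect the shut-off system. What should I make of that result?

I would take that result as good evidence that losing Paf1 stabilises TERRA, provided the doubling is clear across your three replicates.

For sickness to produce it through the shut-off system, the mutant would have to remove Rpb1 from the nucleus more slowly or less completely. Continued transcription would then flatten the decay curves of Pol II transcripts generally, including ACT1 and BUD6. A lag long enough to double TERRA's apparent half-life should show in those mRNAs, especially the faster-decaying one, yet they hardly change. A general slowing of RNA turnover in sick cells fails for the same reason. Both strains also carry the same anchor-away alleles and receive the same rapamycin, while 7S is a stable Pol III transcript whose use as a reference affects all three RNAs alike.

Your colleague's concern is therefore answered by controls you already have. Fit the decay curves for each replicate, and report that TERRA is about twice as stable in paf1Δ cells, with the two unchanged mRNAs plotted alongside.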